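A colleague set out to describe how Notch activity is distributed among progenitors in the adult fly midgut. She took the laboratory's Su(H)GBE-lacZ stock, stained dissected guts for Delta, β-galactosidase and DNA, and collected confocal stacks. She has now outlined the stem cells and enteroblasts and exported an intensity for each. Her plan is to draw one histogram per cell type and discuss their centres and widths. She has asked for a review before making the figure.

A figure made from these data would put stem cell activity at essentially zero and present staining noise as biological variation. Stem cells have low but real Notch activity, which Su(H)GBE-lacZ fails to detect. Longer exposure is unlikely to recover it. She should repeat the experiment with E(spl)mβ-lacZ, which is strong in enteroblasts and generally detectable at a much lower level in stem cells.

1. Obtain the mβ line, from another laboratory if necessary. An mα or m3 readout would need validation. Avoid substituting m8, which also oscillates in stem cells independently of Notch.
2. Raise reporter flies, reporter-free flies, and reporter flies carrying Notch RNAi under esg-Gal4 or Dl-Gal4 with temperature-sensitive Gal80. Move adults from 18°C to 29°C for up to a week. Match the controls for temperature and reporter dosage.
3. Repeat the same three stains. Call small Delta-positive cells stem cells and their Delta-negative progenitor neighbours enteroblasts, ideally with esg-driven GFP. Both now express β-galactosidase, so its presence cannot define identity.
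4. Use pilot guts to find settings that distinguish stem cells from reporter-free background. Add a lower, cross-calibrated exposure if enteroblasts saturate.
5. Erode each three-dimensional mask to reduce spillover. Take the mean within it and subtract the median of matching reporter-free cells.
6. Plot all values beside the controls. An enteroblast threshold would throw away the stem cell signal.
7. Confirm that enteroblasts are much brighter and that knockdown brings stem cells close to background. Knockdown also produces stem-like clusters and removes bright enteroblasts, so check for signal in normal stem cells with no bright neighbour.

The evidence for this reporter is qualitative, so she should validate the quantification on her own images. Stable β-galactosidase reflects accumulated transcription, and linearity is unestablished. Her histograms will therefore not give a numerical ratio of Notch activity between the cell types.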